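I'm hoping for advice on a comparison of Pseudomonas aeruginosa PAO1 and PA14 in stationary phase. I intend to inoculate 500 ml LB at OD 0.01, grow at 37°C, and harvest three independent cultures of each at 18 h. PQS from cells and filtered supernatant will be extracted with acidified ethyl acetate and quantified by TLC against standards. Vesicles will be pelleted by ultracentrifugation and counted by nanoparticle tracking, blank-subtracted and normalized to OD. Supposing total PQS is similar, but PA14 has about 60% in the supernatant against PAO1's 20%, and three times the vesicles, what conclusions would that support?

That result would support the conclusion that PA14 exports a larger share of its PQS and accumulates more vesicles per unit biomass than PAO1 in stationary phase, provided your three replicates agree. Vesicle yield would be tracking where PQS ends up, rather than how much is present.

With similar totals, greater PQS abundance cannot explain the threefold vesicle difference, while 60% versus 20% means roughly three times as much extracellular PQS. This fits the model in which PQS reaches the outer membrane, inserts into its outer leaflet and promotes budding.

Could a single harvest simply catch one strain lagging? That would take a large offset. Both grow at similar rates in LB and should have been stationary for many hours by 18 h, and the supernatant reflects accumulation over that period, so an hour or two is unlikely to produce threefold differences.

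The link you would have is a correlation. Vesicles themselves carry PQS into the supernatant, so the comparison does not establish that export drives their formation.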